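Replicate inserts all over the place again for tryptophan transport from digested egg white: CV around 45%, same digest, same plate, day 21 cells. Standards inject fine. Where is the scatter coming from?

My best bet is that some monolayers turn leaky during the run, because residual proteases and bile salts hit inserts unevenly. Day 21 doesn't guarantee a good barrier, and a pipette scratch has the same effect. If the high tryptophan values come from inserts with low final TEER, heat the digest for five minutes in boiling water, spin it, and dilute it further. If that costs too much signal, try a 3 kDa spin filter and a 1:10 dilution, since 10 kDa filtrate can still open the barrier. Results with these filters vary between labs, so check TEER and tryptophan recovery.

Next comes background tryptophan. DMEM contains about 80 µM and the cells release their own, so uneven washing can swamp a small signal. Wash both sides twice with warm HBSS, equilibrate for 30 minutes, and move the inserts to a fresh plate of HBSS. Third is sampling and preparation, which clean standards don't test. Mix the basolateral compartment before sampling, add an internal standard such as 5-methyltryptophan straight away, and keep samples cold and dark.

To separate these quickly, go back to any leftover samples. Inject one five times, then prepare five separate aliquots of a pool. Scatter above about 5% in the first points to matrix effects or integration, while scatter only in the second points to preparation. If both are tight, the problem is on the plate.

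For the next run, use four inserts each of buffer alone, about 200 µM tryptophan, digest, and enzyme blank, since the enzymes release tryptophan too. Measure TEER before and after at the same temperature, and finish with a Lucifer yellow check, setting your exclusion limit beforehand. Variable buffer wells implicate washing, scatter with pure tryptophan implicates the monolayers or handling, and scatter confined to the digest and enzyme blank implicates barrier damage or uneven dosing. Dose from one mixed, clarified tube, and note well positions to catch edge effects.

A CV of 10 to 20% is a reasonable target. If you still can't get there, use six inserts and compare slopes from 30, 60, 90 and 120 minutes, correcting for the volume removed, which cancels differences in starting background.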